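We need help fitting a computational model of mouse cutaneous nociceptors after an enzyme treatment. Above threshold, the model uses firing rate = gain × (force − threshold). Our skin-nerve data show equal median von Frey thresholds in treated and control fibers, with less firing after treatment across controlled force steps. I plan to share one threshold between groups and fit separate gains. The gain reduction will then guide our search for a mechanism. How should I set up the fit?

Leave threshold free to differ. Filaments round each value up to the next available force, often about double the previous one, so equal medians can conceal a sizable shift. Sharing the parameter would make your model attribute any spikes lost through that shift to gain, misdirecting your search.

First obtain thresholds with a feedback-controlled probe on each fiber's most sensitive spot. Pilot a continuous rise of 10 mN per second up to 100 mN, then fix the rate and tip for both groups. Record the force at the first spike, treating nonresponders as above the maximum. Estimate the group ratio with a confidence interval for each fiber class.

Collect sustained steps from those same fibers and plot firing against force minus individual threshold. Overlapping curves favor a threshold explanation, whereas different slopes support separate gains.

Ramps have only indirect evidence of better sensitivity, so take filament readings alongside them without pooling the values. If new recordings are impossible, use the lowest effective step as a rough check and label the gain estimate provisional.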